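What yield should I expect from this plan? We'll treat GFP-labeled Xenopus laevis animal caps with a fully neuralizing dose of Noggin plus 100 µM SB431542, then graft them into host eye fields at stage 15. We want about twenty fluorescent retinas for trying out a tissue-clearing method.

Generous doses of blockers can reach neighbouring pathways, which misleads when the outcome is credited to just one. Noggin can lower Activin/Nodal–Smad2 signaling, and truncated type II BMP receptor can do so while only partly blocking BMP. Labs differ here, so a BMP-only claim requires checking both phospho-Smads for a Smad2-sparing dose, which may not exist. The material matters too. Sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells, so other systems need comparisons with and without Activin/Nodal inhibition.

But you want tissue, and you are making it from frog caps, where blocking both pathways promotes retina. Selectivity would gain you nothing. Expect most healthy grafts, possibly nearly all, to form retina. Keep your doses, allow the usual spares for surgical losses, and pick the tadpoles with fluorescent eyes.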